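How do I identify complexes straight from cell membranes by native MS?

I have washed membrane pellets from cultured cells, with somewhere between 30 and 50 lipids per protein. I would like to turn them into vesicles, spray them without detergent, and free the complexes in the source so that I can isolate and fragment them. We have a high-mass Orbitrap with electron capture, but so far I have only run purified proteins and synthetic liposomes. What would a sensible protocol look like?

The key change is to have 5% (v/v) plain glycerol in the sample you spray.

Your liposome experience will suggest washing out glycerol and adding glycerol carbonate or 3-nitrobenzyl alcohol. Those strong superchargers help disperse up to 1,000 lipids per protein. You have around a twentieth of that, so a mild one should be enough. Your crowded vesicles are also liable to aggregate and interrupt the spray, and a fragmentation spectrum needs about 2,000 microscans. Glycerol supplies the mild supercharging while stabilizing the membranes.

1. Homogenize the pellets in 500 mM ammonium acetate. Make vesicles by nitrogen cavitation, which avoids the hot spots of sonication. Try 750 psi for 20 minutes on ice, and adjust the pressure until light scattering shows a uniform 100–200 nm population.
2. Wash on a 100 kDa filter. Finish at about 300 μg/mL total protein in 500 mM ammonium acetate with 5% glycerol.
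3. Spray at 1.2–1.5 kV through a platinum wire in uncoated 4–5 μm emitters. Hold their size and position steady, because charging depends on the starting droplet diameter, roughly 1/20 to 1/14 of the opening.
4. Take surveys near −160 V desolvation and 300 °C, leaving only about 5 V in the collision cell.
5. Run a glycerol-free portion without touching the settings. With glycerol, you want more resolved complexes without collision-cell activation, plus signal that survives the entire acquisition.
6. Isolate each complex and identify it by electron capture combined with collisional fragmentation. Separately eject subunits, confirming that masses and charges sum to the precursor and expected cofactors remain.

The evidence is narrow. The lipid explanation is unproven, and glycerol has not been shown to beat stronger agents directly, so use step 5 to judge any change of dose. Also expect a bias toward abundant proteins with large exposed regions. Deeply buried ones can go unseen even when plentiful.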